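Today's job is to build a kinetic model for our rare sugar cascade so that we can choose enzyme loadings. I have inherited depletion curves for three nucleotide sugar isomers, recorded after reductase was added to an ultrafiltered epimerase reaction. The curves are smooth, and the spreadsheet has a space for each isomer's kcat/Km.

Those spaces assume three direct reactions. Yet a trace of epimerase in the filtrate could funnel everything through one substrate, so my fitted constants would partly describe the contaminant and give misleading loadings. First I need product identities, because three decays feeding one product would point towards funnelling. I also need filtrate challenged with fresh starting isomer, without reductase, for the whole run time. If it epimerises, we must remove the activity another way, retest and repeat the measurements. I will fit no specificity constants until interconversion is excluded.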